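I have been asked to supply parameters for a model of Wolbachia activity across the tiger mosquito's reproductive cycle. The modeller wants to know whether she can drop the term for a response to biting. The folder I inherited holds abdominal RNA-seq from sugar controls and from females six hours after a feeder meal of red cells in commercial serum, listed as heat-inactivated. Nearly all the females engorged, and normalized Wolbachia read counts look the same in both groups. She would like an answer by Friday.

Serum that has been heated is a different stimulus from the blood a mosquito gets by biting. Some components, complement among them, normally keep working in the gut for hours, and heating can remove the early rise in Wolbachia transcripts. So I could see these flat counts even if her term belongs in the model. Good engorgement only tells me that they ate.

What I need is a matched unheated group. I will divide fresh serum from each donor, hold half at 56°C for 30 minutes, and combine each half 1:1 with the same washed cells. Both meals will run beside sugar, with at least four pools of five abdomens each, sampled at six hours and later. Her parameter should come from unheated versus sugar, with a confidence interval. Unheated versus heated will measure what processing changes.

The evidence for this effect is narrow in population and timing, so I cannot borrow an effect size. On Friday I will report no detectable change after a meal containing heat-inactivated serum, and ask her to keep the term for now.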